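How total is a "total"? Standard software for counting a genome's repetitive DNA searches for scattered elements and very short repeating units. Long arrays of back-to-back copies can slip past both searches, leaving an answer that looks sensible and is far too small.

Sugar biologists face something similar when they use the protein antithrombin to detect a particular sulfate modification on cells. It binds only some of the structures carrying that sulfate, so cells can test blank while retaining most of it. Each tool sees a subset that is easily mistaken for the whole.

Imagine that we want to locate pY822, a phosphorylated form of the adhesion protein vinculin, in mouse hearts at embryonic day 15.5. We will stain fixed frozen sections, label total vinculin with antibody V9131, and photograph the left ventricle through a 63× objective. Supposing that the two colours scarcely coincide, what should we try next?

Expecting coincidence assumes that one probe recognises its target in every state, when a changed molecule may no longer offer the same foothold. V9131 is our repeat finder or antithrombin, and pY822 is the overlooked remainder. Adjusting the staining until the colours agree could erase the real signal.

In developing mouse heart, pY822 sits mainly in cytoplasmic specks that V9131 leaves unlabelled, possibly because phosphorylation changes the protein's shape. Genome researchers can add a second search, but the obvious second antibody here, V4505, misses the specks too.

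The next experiment should therefore test them independently. Stain newborn normal hearts beside Y822F mutants, which cannot be phosphorylated at that site and lose the genuine specks. Then mark muscle cells with alpha-actinin and junctions with N-cadherin, take single confocal planes through whole cells, and settle the location by dividing mean junctional phospho-intensity by mean cytoplasmic intensity.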